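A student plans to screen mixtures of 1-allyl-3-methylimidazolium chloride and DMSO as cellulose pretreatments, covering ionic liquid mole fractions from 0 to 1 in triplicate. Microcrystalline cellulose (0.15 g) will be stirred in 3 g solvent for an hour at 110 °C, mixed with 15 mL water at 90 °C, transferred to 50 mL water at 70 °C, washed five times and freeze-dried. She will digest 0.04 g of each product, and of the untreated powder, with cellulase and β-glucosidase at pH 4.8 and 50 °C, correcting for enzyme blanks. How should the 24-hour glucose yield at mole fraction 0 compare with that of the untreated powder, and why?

At mole fraction 0 there is no ionic liquid, so I am really asking what hot DMSO, washing and freeze-drying do to microcrystalline cellulose. Solvent pretreatments were largely developed for plant biomass, where they can help by removing lignin and hemicellulose or opening cell walls. This powder is already purified and acid-hydrolysed, so it offers almost nothing to remove. The main gain available is from dissolving its crystallites and regenerating them in a less ordered form. That needs chloride to break the hydrogen bonds between chains, and DMSO alone cannot do it. The water additions will therefore just rinse a suspension.

I do wonder whether swelling could raise the yield anyway. DMSO swells accessible regions of cellulose, and freeze-drying can preserve some of the opened pores. To make a large difference, though, it would have to expose much more surface than the untreated powder presents once wetted in buffer. With little disordered material and the crystallites intact, I expect only a modest loosening of aggregates, perhaps partly offset by losing fines in the washes.

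Could leftover DMSO inhibit the enzymes instead? It is poorly removed by freeze-drying, but it mixes freely with water, and appreciable inhibition would need roughly percent levels in the digest. Dilution into 65 mL of water followed by five washes should leave far less. Weighing out 0.04 g of each dried product also means that handling losses will not themselves lower the yield.

I therefore expect the 24-hour glucose yield at mole fraction 0 to be about the same as that of the untreated powder, possibly slightly higher, because the material remains undissolved, crystalline cellulose I. Both should fall well below the yields from mixtures containing enough ionic liquid to dissolve it.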